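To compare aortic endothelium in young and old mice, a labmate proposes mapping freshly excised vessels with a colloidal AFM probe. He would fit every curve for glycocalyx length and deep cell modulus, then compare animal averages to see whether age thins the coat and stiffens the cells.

Those averages could show both trends through lost coverage alone. Depleted patches of mouse aorta fit as short and about five times stiffer than covered ones, shifting each mean according to their share.

He should inspect length against modulus on logarithmic axes, pooling if there is a single long, soft cloud. Given two clouds, he should confirm that hyaluronidase transfers a paired sample's curves to the short, stiff one while the centers hold. Then he should try classifying sites, comparing ages on coverage and, separately, on covered-site length.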